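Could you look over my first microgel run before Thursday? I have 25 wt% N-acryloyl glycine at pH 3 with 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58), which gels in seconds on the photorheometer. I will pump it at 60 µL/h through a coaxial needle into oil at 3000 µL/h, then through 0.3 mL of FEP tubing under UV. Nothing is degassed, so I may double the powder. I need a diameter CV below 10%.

Please cut the powder a hundredfold instead, to 0.001 wt%. Nearly all of it is Brij 58, which lowers the interfacial tension γ. That raises the oil's capillary number (viscosity × velocity/γ) and pushes the needle from dripping toward jetting. Your present loading can already give small, widely scattered sizes, and a rheometer film cannot warn you because it never forms drops.

Disperse 10 mg of powder in 10 g of water, and use 10 mg of that stock per gram of aqueous phase. Leave the monomer and pH alone.

Next, lengthen the tubing. At 3.06 mL/h in total, 0.3 mL gives only six minutes of light. About 1.1 mL gives just over 20 minutes, which can cure monomer this concentrated even though a tally of dissolved oxygen against initiator would say otherwise.

Once dripping is steady, size about 100 particles in oil and check conversion by FTIR, since your lamp may be weaker than needed. If you see debris or turbidity, extend the exposure before adding any powder.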